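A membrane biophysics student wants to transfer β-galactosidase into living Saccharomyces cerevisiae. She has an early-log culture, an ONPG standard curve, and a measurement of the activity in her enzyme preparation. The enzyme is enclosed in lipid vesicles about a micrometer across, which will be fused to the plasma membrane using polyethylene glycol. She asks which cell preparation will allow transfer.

Transferred activity equals the number of membrane contacts, times the fraction that fuse, times the activity per vesicle. With Xfect peptide complexes, wall removal would be unnecessary, since they deliver this enzyme similarly with or without a wall. Here, however, delivery requires two bilayers to touch. The wall keeps micrometer-sized vesicles away from the plasma membrane, making the first factor, and hence the product, essentially zero. She should therefore prepare spheroplasts as usual, digesting with lyticase in 1 M sorbitol, washing gently, and maintaining osmotic support throughout fusion.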